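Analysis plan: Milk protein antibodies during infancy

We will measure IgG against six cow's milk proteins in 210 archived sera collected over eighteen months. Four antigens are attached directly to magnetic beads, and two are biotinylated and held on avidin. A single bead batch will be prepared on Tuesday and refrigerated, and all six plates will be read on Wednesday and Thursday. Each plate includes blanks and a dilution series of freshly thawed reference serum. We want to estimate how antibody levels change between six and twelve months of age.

A hasty analysis that adjusted for bead aging by collection date could erase real changes in the infants' antibodies. Drift arises when antigen-coated beads spend weeks at 4°C, particularly with biotinylated antigens, and long testing campaigns therefore call for single-use aliquots at −80°C. Here, collection took eighteen months, but the beads will be at most two days old. We will refrigerate them as planned, subtract blanks, interpolate each antigen against its plate's reference curve, and report the mean within-child change in log antibody level with a 95% confidence interval.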